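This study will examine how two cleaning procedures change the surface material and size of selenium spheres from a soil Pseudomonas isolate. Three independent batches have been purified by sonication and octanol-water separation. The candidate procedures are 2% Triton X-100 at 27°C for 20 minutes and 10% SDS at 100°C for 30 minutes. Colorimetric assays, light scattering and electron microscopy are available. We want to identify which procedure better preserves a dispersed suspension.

Composition readings arise from molecules left in the lipid-rich cap, whereas size readings reflect whether particles move singly or in clusters. The two need not change together. Triton can extract less than boiling SDS while causing greater aggregation, so we will not rank procedures by detergent strength.

Each batch will supply an untreated control, a Triton portion, and SDS portions boiled for 0, 10 and 30 minutes. The series is needed because SDS can yield either no significant enlargement or successive increases as cap is removed. This happens even with the same strain, and the cause is unknown. All portions will receive two water washes and triplicate measurements.

Composition endpoints will be lipid, protein and carbohydrate per milligram of dry particles, with fractional loss defined as 1 − treated/untreated. Supernatants will be assayed separately.

Dispersion will be judged from diameter, polydispersity and zeta potential in water against each batch's control, alongside several microscopy fields. Images will take priority when polydispersity is high.

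We expect enlargement after Triton, but mixed results elsewhere mean the analyst must verify its direction and measure its magnitude.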